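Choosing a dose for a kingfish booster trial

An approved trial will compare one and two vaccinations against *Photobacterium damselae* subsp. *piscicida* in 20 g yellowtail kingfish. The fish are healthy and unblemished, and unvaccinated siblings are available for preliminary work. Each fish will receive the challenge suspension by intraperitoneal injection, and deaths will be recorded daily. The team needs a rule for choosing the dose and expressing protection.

Challenge deaths arise in two stages: bacteria enter the fish, and then they overcome its defenses. If a fish meets D cells and a fraction f gets inside, its risk depends on the internal dose, fD.

When intact kingfish are bathed briefly, f appears to be tiny and variable. Increasing D then does little that is predictable, which is why such baths call for a small, standardized tail cut.

Here the suspension goes directly into the body cavity. Thus f is close to one, mortality should follow D, and a cut would add nothing. Ordinary titration is appropriate.

Inject anesthetized, unvaccinated siblings with serial dilutions verified by plate count, starting very low because tens of cells can be lethal. Select the dose producing about 60–80% mortality, and give it identically to all groups.

If proportions C of controls and V of vaccinated fish die, V/C is the share of risk remaining after vaccination. The percentage removed is therefore 100 × (1 − V/C), the relative percent survival. Calculate it for each schedule.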